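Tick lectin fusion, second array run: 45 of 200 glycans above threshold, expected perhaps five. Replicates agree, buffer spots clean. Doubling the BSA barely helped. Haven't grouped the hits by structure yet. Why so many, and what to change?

Most likely the lectin is too concentrated or too clustered, so weak ligands cross the threshold. Next come binding by the tag or detection reagents, then charge attraction to acidic glycans. Clean buffer spots and the small BSA effect argue against poor blocking.

Group and rank the 45 first, since that costs no slide. A shared motif suggests real recognition, possibly broader than you expected. Mostly sulfated or sialylated hits suggest charge, while unrelated glycans sharing a linker implicate the linker. If the tag is MBP, discount maltose-type glucans, and next time try 10 mM maltotriose during binding and 1 mM in the washes, as it blocks the tag better than maltose. Check the threshold too, because very clean blanks can put a statistical cutoff barely above zero.

On the next slide, run your current concentration and 3-, 10- and 30-fold dilutions, without precomplexing and with no saturated spots in the scan. Spin the protein hard beforehand. The best ligands should persist as the rest fade. Include tag alone and detection reagents alone, and switch tag or antibody if either reproduces the pattern. Add one well with 300 to 500 mM NaCl to test charge, and another with a competing sugar, or EDTA if it is a C-type lectin.

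If binding stays broad and resists competition, suspect aggregated or misfolded protein and repeat with a fresh gel filtration peak, avoiding the void.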